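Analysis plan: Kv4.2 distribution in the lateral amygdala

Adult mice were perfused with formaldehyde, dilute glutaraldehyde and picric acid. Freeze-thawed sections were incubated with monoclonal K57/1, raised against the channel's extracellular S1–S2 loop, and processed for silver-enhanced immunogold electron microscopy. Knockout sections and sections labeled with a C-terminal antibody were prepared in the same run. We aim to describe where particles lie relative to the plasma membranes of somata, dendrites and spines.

We will expect cytoplasmic labeling, because K57/1 labels that side in comparably fixed amygdala despite its extracellular immunogen. Counting only external particles could discard most of the specific signal. As the evidence is limited and qualitative, we will first score both sides of cleanly cross-sectioned membranes. Inner particles will be accepted as specific if they disappear in the knockout and match the C-terminal antibody in side and distribution. The counting zone will then follow the observed side. Figures will mark predicted epitope and observed label separately, without implying a revised topology.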